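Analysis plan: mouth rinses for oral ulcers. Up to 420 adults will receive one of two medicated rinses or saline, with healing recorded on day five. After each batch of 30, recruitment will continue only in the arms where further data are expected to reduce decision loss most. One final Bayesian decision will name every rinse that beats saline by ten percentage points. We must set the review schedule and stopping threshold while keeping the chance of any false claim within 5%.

An error rate borrowed from the fixed design could understate false claims, even with the same total and final decision. The suspected cause is that a rinse closed on lucky early results stays selectable, its estimate uncorrected.

We will therefore first confirm that the fixed design has adequate power and error below 5%. Next we will simulate ineffective rinses with dropping enabled and all 420 patients enrolled, enlarging the first stage by 30 until familywise error meets 5%. Only after rechecking power will we tune the stopping threshold, validating the result on fresh simulations.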